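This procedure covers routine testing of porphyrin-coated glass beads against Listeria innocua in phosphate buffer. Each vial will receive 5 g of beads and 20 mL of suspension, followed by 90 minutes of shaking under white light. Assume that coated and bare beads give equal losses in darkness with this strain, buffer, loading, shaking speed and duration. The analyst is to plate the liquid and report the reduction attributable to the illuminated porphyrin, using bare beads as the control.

A bare control misleads when coating changes how many cells disappear from the liquid without light. Here the two dark losses are equal under the assay conditions, so the ordinary subtraction is correct.

1. Prepare at least three vials of each bead type from one suspension, so that they start alike and you can estimate the scatter.
2. Plate a starting sample from every vial, since each reduction needs its own initial count.
3. Illuminate and shake all vials together for 90 minutes. The bare vials then capture both the shared background and any effect of the lamp alone.
4. Plate the liquid again and calculate log10(starting count/final count) for each vial. Logs allow proportional losses to be removed by subtraction.
5. Subtract the mean bare reduction from the mean coated reduction. This removes a background that the coated beads really have.
6. Report the difference as the illuminated porphyrin's effect, together with its uncertainty and both uncorrected means.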